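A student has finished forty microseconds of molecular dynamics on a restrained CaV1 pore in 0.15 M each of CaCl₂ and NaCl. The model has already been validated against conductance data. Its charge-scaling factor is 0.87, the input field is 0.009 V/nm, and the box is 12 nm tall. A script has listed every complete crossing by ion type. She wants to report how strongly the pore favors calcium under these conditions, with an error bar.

A ratio of crossing counts describes selectivity at the voltage that drove those crossings. This becomes a problem when runs are accelerated with around 200 mV or more and then read as physiological, because the calcium preference can largely vanish there. Here the effective voltage is V = fELz = 0.87 × 0.009 × 12 = 0.094 V. At 94 mV she is already in the appropriate range, and she is asking about the conditions she simulated. She can use her counts directly.

Each ion's expected count is its crossing rate multiplied by the run time. Both ions share the same time and concentration, so the preference is simply R = N(Ca)/N(Na).

For the error bar, treat the crossings as approximately independent events. Given their total, the calcium count is then binomial, with estimated probability p = N(Ca)/[N(Ca) + N(Na)]. She should take exact 95% binomial limits for p and convert each with R = p/(1 − p). If no sodium crossed, this gives only a lower bound. She then reports the ratio, interval, raw counts and voltage.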